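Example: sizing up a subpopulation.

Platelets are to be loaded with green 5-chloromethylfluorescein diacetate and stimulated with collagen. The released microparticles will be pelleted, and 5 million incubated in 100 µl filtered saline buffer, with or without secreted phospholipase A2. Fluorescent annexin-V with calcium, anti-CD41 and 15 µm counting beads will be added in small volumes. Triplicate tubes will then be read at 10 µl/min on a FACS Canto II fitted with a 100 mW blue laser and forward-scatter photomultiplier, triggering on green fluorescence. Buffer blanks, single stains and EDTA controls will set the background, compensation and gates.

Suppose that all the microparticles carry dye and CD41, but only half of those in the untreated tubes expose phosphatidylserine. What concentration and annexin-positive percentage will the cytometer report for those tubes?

The cytometer records an event whenever green fluorescence crosses the threshold. Since all the microparticles carry dye, detection does not depend on annexin binding, and both subpopulations enter the count. The beads establish what volume has been sampled.

Five million particles in 100 µl is 50,000 per µl, slightly less after the reagents are added. At 10 µl/min, roughly 8,000 particles pass the laser each second, which is near the top of this instrument's working range of about 10,000.

Could particles pass together often enough to distort the result? A pair would count as one event and would score as annexin-positive if either member were positive, lowering the concentration and raising the percentage. Here, particles arrive on average about 120 microseconds apart, while each measurement takes roughly 5–10 microseconds. Only about 4–8% of events should therefore include a second particle. Three-quarters of those pairs will be positive, compared with half of single particles, which adds just one or two percentage points. Coincidence would have to be several times more frequent to change the picture.

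With calcium present, annexin-V will label the particles exposing phosphatidylserine, and the EDTA control will locate the negative population. The untreated tubes should report close to, or slightly below, 5 × 10⁷ CD41-positive microparticles per ml, with about 50% annexin-positive.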